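To someone who records plant rhythms, a loaded plate seems safe to leave until the instrument is free. However, a few extra days in the wells make Arabidopsis seedlings' subsequent rhythms progressively feebler and later, and more of them become impossible to fit. Whether confinement, age or something else is responsible remains unknown.

Fermentation workers can be caught out too. Protein-producing yeast parked in slow continuous culture seems stable, yet a longer stay can reduce its viability and yield after the switch to near-zero growth. This is also unexplained. Both materials look ready for use while bearing the marks of an earlier stage.

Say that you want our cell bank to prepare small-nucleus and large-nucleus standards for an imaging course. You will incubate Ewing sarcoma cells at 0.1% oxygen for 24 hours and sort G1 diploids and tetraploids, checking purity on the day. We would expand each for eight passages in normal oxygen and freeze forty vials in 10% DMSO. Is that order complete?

The only quality check comes directly after a stress and long before use. It could miss a legacy of hypoxia just as steady state conceals the yeast's long wait. Evidence from a single line shows what that legacy can be: sorted diploids gradually develop nuclei resembling the tetraploids', possibly because later divisions fail. Both of your standards could end up large. Equalising histories, which helps with seedlings and yeast, won't help here, since your fractions already share theirs.

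Instead, make the small standard from diploids that have never been hypoxic, which do not show this drift, and expand them for the same number of passages. Measure nuclear areas after sorting and every few passages, checking that this reference stays stable. At passage eight, recheck size and DNA content in every fraction, and label the vials with those results, the oxygen history and the passage number.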